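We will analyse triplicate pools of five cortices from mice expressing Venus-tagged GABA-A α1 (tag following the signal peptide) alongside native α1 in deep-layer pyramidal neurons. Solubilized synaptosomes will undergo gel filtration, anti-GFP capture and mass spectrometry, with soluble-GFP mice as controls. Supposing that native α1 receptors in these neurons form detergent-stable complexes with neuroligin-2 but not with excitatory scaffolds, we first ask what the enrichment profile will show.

Cleavage of the signal peptide leaves Venus on the extracellular N-terminus of α1, away from the transmembrane helices and the intracellular loop that faces the scaffold. Gel filtration separates large receptor complexes from smaller species, and anti-GFP capture then recovers tagged receptors with whatever stays attached in detergent. Subtracting the soluble-GFP background removes proteins that bind the tag or beads.

A tag this large could in principle hinder assembly or disturb native receptors, but it would have to do so substantially to change the profile. GABA-A subunits generally tolerate fluorescent proteins at this position, and unassembled subunits are mostly retained in the endoplasmic reticulum and degraded, so they should contribute little to large synaptosomal complexes. Recovery of β and γ2 subunits will also report assembly within the same data. We therefore expect the tagged receptor to represent native α1.

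The profile should show strong enrichment of α1, β subunits and γ2, together with neuroligin-2, consistently across the three pools. Other α subunits may appear through mixed pentamers, and gephyrin and collybistin may be recovered to the extent that their associations survive solubilization. PSD-95, Shank, Homer and glutamate receptors should be absent or at control levels.

We will read that pattern as evidence that α1 receptors in these neurons belong to specifically inhibitory synaptic complexes containing neuroligin-2, whether the link is direct or through another protein.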